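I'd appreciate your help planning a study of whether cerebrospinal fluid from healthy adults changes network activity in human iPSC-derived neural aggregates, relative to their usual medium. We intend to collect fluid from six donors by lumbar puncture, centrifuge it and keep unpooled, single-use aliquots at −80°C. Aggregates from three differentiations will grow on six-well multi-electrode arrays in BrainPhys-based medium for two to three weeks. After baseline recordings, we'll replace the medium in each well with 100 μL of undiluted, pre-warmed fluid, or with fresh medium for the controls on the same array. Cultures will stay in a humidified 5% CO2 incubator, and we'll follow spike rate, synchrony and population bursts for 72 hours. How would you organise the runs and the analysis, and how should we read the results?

The straightforward reading is that any change beyond that in the fresh-medium wells is an effect of cerebrospinal fluid relative to usual medium. Those controls share the exchange, volume, array and three days of maturation.

Test every donor on every differentiation, randomising wells within arrays and balancing baseline activity. Equilibrate both liquids for temperature and CO2, then record at fixed times, such as 1, 24, 48 and 72 hours, treating the first as a settling period. Keep detection settings fixed and choose one primary outcome, such as population burst rate at 72 hours. Use a mixed model with treatment, time, their interaction and baseline activity, accounting for donor, differentiation, array and repeated well measurements. Show each donor separately, and do not count electrodes as replicates.

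Could freezing make the fluid unrepresentative? It would have to destroy or create something that strongly drives firing. Salts, glucose, amino acids and most proteins survive a single thaw from −80°C well, and centrifuging first removes cells that could burst. The pH rise from lost CO2 reverses on equilibration. Some fragile peptides may decline, but they would also decay at 37°C in fresh fluid, so your storage is unlikely to change the answer.

The straightforward reading holds. Consistent increases in spiking, synchrony and bursts over controls would mean that healthy adult fluid promotes coordinated activity in these aggregates, while a null result with narrow confidence intervals would indicate little difference from medium.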